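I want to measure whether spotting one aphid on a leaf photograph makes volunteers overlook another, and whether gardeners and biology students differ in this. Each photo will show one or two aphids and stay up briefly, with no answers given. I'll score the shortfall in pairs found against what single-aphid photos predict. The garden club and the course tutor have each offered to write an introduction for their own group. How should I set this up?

I need one introduction for everyone. In timed letter searches without feedback or empty displays, students promised a target find more lone ones than those told there may be none, probably because of the wording. They complete pairs about as often, so their shortfall is larger. With aphids, that is a risk I can check by randomising both wordings in a pilot.

I'll calculate P(easy aphid alone) × P(hard aphid alone) − P(both), report each rate with the exact introduction, and inspect the single-aphid baseline before calling either group worse at spotting second aphids.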